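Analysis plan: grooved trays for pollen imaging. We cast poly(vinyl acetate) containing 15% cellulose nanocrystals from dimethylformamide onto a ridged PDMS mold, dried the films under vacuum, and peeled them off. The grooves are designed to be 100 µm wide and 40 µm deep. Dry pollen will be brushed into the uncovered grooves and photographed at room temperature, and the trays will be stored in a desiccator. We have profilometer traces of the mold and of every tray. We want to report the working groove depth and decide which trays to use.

Most people would take the depth straight from the profilometer traces of the peeled films, and for these trays that is correct.

That reading misleads when this composite is soaked and thermally bonded to a cover. Water softens it greatly, and channels that were simply cast and peeled lose half to three quarters of their depth during sealing. Such devices need the dried film pressed on its mold at 90 °C for an hour before demolding, and their depth must be measured after bonding. Our trays stay dry, uncovered and at room temperature, so the profilometer sees the same shape that the pollen will. Casting copies the mold well, and pressing would probably only make the grooves somewhat shallower.

We will therefore keep the present process and analyze the traces as follows.

1. We will level each trace against the flat surface on either side of the groove.
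2. We will check that the probe reached the floor, which should appear as a flat stretch, and repeat any trace that is doubtful.
3. We will calculate depth as the mean height of the neighboring surface minus the mean height of the central floor, leaving out the walls.
4. We will average the positions within each tray, then report the mean and standard deviation across trays, since the tray is the unit of replication.
5. We will express replication fidelity as 100 times the groove depth divided by the measured ridge height at the matching position on the mold.
6. We will accept trays whose grooves are free of tears and fall within a depth tolerance chosen beforehand from the size of the pollen.

The measured depth will be reported as the working depth without correction. If the trays are later wetted or given a bonded lid, we will measure them again in that state.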